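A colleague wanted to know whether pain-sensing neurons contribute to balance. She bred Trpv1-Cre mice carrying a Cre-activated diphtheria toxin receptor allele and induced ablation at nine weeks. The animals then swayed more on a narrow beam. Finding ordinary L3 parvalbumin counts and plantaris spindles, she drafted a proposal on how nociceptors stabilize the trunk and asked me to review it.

Most people would start with lumbar ganglia and a leg muscle, as she did, but neither can establish that trunk feedback survived. Proprioceptors have distinct molecular identities depending on their muscle, and some back proprioceptors express Trpv1 in the embryo. Waiting until nine weeks does not protect them, because Cre has already switched the receptor on for good.

Pooled loss is subtype share times fraction killed. Removing half the back type would cost roughly 5% of lumbar proprioceptors but 30% of mid-thoracic ones.

I recommend three additions, each with littermate controls. She should count parvalbumin/Runx3 neurons in T6-T9 separately from lumbar ganglia. She should stain matched regions of erector spinae for VGLUT1 and neurofilament, reporting absolute numbers of innervated spindles and tendon organs. Finally, she should compare VGLUT1 boutons on ChAT-positive neurons in the median motor column, where these afferents connect, with those in the lateral column.

Whether losing these cells causes sway is unknown. If the back measures fall, however, her proposal has a competing explanation to address.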